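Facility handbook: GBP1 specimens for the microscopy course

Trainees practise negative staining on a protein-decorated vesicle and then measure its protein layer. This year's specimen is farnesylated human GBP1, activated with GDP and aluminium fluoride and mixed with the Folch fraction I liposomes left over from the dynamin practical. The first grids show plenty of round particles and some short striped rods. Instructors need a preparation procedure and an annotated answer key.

A quick answer key would label the round particles as coated vesicles and the rods as membrane tubules, and both labels would probably be wrong. With Folch, activated GBP1 mostly buries its farnesyl groups in its own polymers and leaves the vesicles largely bare.

1. Make the class specimen with brain polar lipid extract, because lipid choice decides the main product. Folch with 25% cholesterol also supports binding. Supplementing Folch with 10% phosphatidylserine or PI(4,5)P2 fails, since negative charge is not sufficient.

2. Combine 10 µM protein with 0.5 mg/ml liposomes, extruded to 100 nm, in buffer containing magnesium. Prepare a second tube without lipid so that trainees have known polymers to consult.

3. Activate with 200 µM GDP, 300 µM AlCl3 and 10 mM NaF for 10–15 minutes at room temperature. Avoid GTP, because the assemblies it supports are transient.

4. Verify binding before the class by FRET, with Alexa Fluor 488 near the protein's C-terminus and 0.5% rhodamine-PE in the vesicles. Excite at 495 nm, subtract directly excited rhodamine emission, and calculate I590/(I590 + I520). It should rise clearly on activation. A spin cannot replace this step, because polymers sediment by themselves.

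5. Increase protein until the ratio levels off, so that the membranes are well covered. Expect this near 10 µM on polar extract, and repeat for any other mixture.

6. Dilute tenfold, stain, and inspect both vesicle edges and the background, where polymers lie. Label hub-and-ring discs about 59 nm wide, and stacks with stripes about 8 nm apart, as free polymers. Label a fringe about 28 nm deep as a coat if it follows a vesicle and FRET agrees. Stain may alter these cryo-EM dimensions.

This lipid preference is thinly documented and other laboratories report mixed results, so rehearse with each year's lipid stock.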